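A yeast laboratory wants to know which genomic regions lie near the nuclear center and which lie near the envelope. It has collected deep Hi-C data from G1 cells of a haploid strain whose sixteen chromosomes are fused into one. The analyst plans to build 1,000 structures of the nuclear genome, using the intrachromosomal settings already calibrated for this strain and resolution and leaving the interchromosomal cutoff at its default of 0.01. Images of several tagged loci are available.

A contact probability p estimates the fraction of nuclei in which two regions touch. Among S structures, that contact should therefore appear about S × p times. A cutoff c removes an expected number of contacts per structure equal to the sum of p over all pairs with p < c.

When a nucleus holds many chromosomes, their neighbors vary from cell to cell. Each interchromosomal p is then tiny, but the sum is large, and discarding it misplaces chromosomes. This is why Hi-C-only models of 1,000 diploid genomes at 200 kb call for about 0.002 instead of 0.008 or 0.01, although that figure rests on idealized simulations.

This strain, however, has one chromosome in one copy. There are no interchromosomal pairs in its nuclear model, so the discarded interchromosomal sum is zero at any cutoff. Contacts between the former chromosomes fall under the calibrated intrachromosomal settings.

The analyst should proceed as planned: map to the fused reference, keep the default, fit the structures, and compare radial positions with the tagged loci.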